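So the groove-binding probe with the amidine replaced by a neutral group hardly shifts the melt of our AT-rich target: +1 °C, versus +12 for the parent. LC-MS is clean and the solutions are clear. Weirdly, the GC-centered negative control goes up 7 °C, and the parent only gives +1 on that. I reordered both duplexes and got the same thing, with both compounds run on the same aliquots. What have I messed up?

Probably nothing. My bet is that you've reversed the sequence preference. The parent behaves properly on the same aliquots, and the result survived new DNA, which largely excludes mixed-up or bad duplexes. An amidine can do two jobs: its charge and hydrogen bond donors favor AT tracts, and it clashes with the guanine amino group at GC sites. Removing it can therefore weaken binding to your target while relieving a penalty on your control, and the remaining scaffold may prefer GC. If the replacement can accept a hydrogen bond, it may even recognize that amino group.

The main alternative is a different binding mode, such as intercalation or stacking on the duplex ends. An optical artifact is less likely, but melt the compound alone in buffer, subtract that trace, and check that heating and cooling curves agree.

The quickest informative experiment is a CD titration on both duplexes, using about 5 µM duplex and 0 to 4 equivalents of ligand. A strong positive induced band supports groove binding, and its saturation point could reveal a dimer. A weak or negative signal points toward intercalation or stacking.

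Then order the GC duplex with its central guanines replaced by inosine, keeping the ends unchanged, and run both compounds. A larger shift for the parent would support the clash, and a smaller one for the analog would suggest that it recognizes the amino group. Compare each duplex with its own ligand-free melt, since inosine lowers the Tm.

Before claiming selectivity, measure affinities at one temperature by fluorescence titration, SPR or ITC, because shifts on different duplexes aren't directly comparable. The analog can't stand in for the parent at AT sites, but you may have a more interesting compound than the one you designed.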